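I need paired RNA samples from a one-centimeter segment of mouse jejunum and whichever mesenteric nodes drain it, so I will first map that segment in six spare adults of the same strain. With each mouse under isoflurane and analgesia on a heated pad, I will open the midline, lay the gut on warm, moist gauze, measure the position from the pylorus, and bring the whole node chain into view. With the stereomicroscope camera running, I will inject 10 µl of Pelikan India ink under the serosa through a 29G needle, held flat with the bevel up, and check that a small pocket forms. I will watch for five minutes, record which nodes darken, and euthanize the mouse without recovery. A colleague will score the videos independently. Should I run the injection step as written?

The tracer has to stay within my one-centimeter segment and also reach its nodes while I am watching. Whether a particular ink does both has to be tested in this tissue, and the limited experimental evidence indicates that black inks differ. Under the serosa of the mouse gut, Pelikan India ink tends to form a local deposit with no visible drainage, whereas Chinese calligraphy ink stays local and marks the node within seconds. The explanation has not been established, and other brands may behave differently.

Would my checks protect me? The pocket shows only that the needle was in the right layer, and independent scoring cannot help if no node darkens. I could use all six mice while blaming my technique. The usual 2% blue dyes are a poor substitute, since they spread far enough to exaggerate a segment's drainage.

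I will use 10 µl of undiluted AMI Chinese calligraphy ink and keep the needle, angle and recording as planned. One pilot injection in the ileum should give a compact deposit and a dark lymphatic and node within a minute. If a good pocket forms but nothing drains, I will change the ink before using more animals.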